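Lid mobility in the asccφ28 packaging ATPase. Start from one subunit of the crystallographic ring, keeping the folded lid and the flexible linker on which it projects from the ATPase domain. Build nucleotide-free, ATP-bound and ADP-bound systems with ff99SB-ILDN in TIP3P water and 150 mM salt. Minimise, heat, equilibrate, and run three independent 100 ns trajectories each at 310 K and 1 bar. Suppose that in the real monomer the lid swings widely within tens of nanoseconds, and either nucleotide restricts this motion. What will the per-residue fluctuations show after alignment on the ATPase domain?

For the lid's motion to reach your plot, it has to occur in the model, be sampled and survive the analysis. Extracting one subunit removes the neighbour that held the lid in place, so it starts free to move. Some early displacement will simply be relaxation from the ring conformation, which you should exclude from the averages.

The motion could then be lost through the water model. TIP3P with this force field favours overly compact states, so the lid might settle against the ATPase domain and stay there. To erase the contrast, that would have to happen early and persist through most of the nucleotide-free runs. The bias is most serious for long disordered chains, whereas you have a folded lid on a linker, with much less opportunity to collapse. Some reduction in amplitude is plausible, but consistent immobilisation is unlikely. Following the lid-to-core distance and contacts would reveal it.

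Sampling is the other place to lose signal. Swings taking tens of nanoseconds should occur several times across 300 ns per state, and TIP3P's low viscosity tends to speed up diffusive motion. That is enough to distinguish wide swinging from restriction, although not to converge the populations of individual orientations. Finally, fitting on the ATPase domain removes overall tumbling while retaining the lid's movement relative to the core, which is exactly what you want.

You should see low fluctuations across the core in all three systems, roughly 1 Å outside loops. Without nucleotide, they should rise through the linker to a broad peak over the lid, probably several ångströms and greatest farthest from the hinge. With either ATP or ADP, that peak should be clearly lower. The high values will mainly represent a folded lid swinging as a unit, and I would not interpret a small difference between ATP and ADP.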